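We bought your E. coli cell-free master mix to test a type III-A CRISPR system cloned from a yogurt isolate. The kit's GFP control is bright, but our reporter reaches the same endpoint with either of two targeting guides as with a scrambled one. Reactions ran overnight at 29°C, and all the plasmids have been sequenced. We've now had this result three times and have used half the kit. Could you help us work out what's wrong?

Our best bet is that too little active Csm complex is reaching the reporter mRNA. The bright control shows that the mix works. We would check these causes in order:

1. The temperature or timing may be off. Yogurt bacteria grow at around 42°C, so try 37°C. Add 0.1 to 0.5 nM reporter together with the Cas and guide plasmids, since expressing Csm first can erase knockdown in at least some III-A systems.
2. A component may be missing or unexpressed. You need Cas10, Csm2 through Csm5, Cas6 and spacers flanked by full repeats, ideally with Csm6. Native expression signals may work poorly, and T7 promoters need T7 RNA polymerase.
3. The guides may face the wrong way or be poorly placed, even with perfect sequencing results. Each crRNA must complement the mRNA. The target's 3' flank should also mismatch the crRNA's 5' tag to activate Cas10 and Csm6. An active complex may give no knockdown late in the transcript, so if both targets are late, add an early one.

Check the last two on your maps first, which costs no mix. Then run eight reactions: your earliest targeting guide and the scrambled guide, in duplicate at 29°C and 37°C, all with dilute reporter present from the start. Read every ten minutes, since endpoints can hide early knockdown.

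If the curves still overlap, test the constructs in E. coli before using more kit. Knockdown there points to reaction conditions, while none points to the constructs or locus.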